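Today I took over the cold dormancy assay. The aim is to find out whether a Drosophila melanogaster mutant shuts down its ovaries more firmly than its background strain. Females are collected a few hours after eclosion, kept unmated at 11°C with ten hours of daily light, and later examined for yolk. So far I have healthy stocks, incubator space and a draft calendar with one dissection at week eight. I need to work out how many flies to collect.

The calendar needs fixing first. Week eight assumes that longer cold means deeper arrest, but this dormancy is shallow. I should expect yolk in roughly half the females after a week or two, a low around three weeks, and yolk in about half again by six to nine. The early yolk is probably resorbed, though I cannot prove that by dissecting different females.

Those timings have a narrow evidence base, so I must find the low in both genotypes myself. I will take samples at transfer and at weeks 1, 2, 3, 4, 6 and 9. Four independent vials of ten on seven dates makes 280 females per genotype. If I could afford only one date, I would pick week three, but I would lose any difference in how long arrest lasts.

One chamber at stage 8 or above makes a female positive, and I will also note the furthest stage and any degeneration. I need extras for a week at 25°C, when all should have yolk, and for rewarming at week three, which should yield some mature eggs within a week.

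Then I can compare the two whole curves. Late yolk alone will be no reason to blame the incubator.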